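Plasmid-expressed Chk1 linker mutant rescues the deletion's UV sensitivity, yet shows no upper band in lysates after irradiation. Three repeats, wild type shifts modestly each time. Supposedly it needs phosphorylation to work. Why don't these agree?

They can agree, because rescue may need only a little active Chk1, while a visible shift needs a sizeable fraction modified in a way that changes mobility. Assuming this is pombe, I'd consider these in order:

- Plasmid expression hides a small phosphorylated pool under excess unmodified protein. Your modest wild-type shift leaves little room to see a weaker one. Reducing expression or integrating at the native locus may help, but recheck survival, since a mutant that rescues in multiple copies can fail as one.
- The mutant is phosphorylated but no longer shifts, since linker changes can alter migration. Try a Phos-tag gel with about 25 µM reagent. Include a phosphatase-treated control.
- The mutant bypasses phosphorylation. Excess Chk1 can delay mitosis by itself, and a linker change could weaken autoinhibition. Look for elongated cells without UV and retest at native levels.

First, immunoprecipitate through the tag from about 10 mg of extract made with phosphatase inhibitors, with and without UV, alongside wild type, S345A and empty vector. Probe half with an antibody that recognises pombe phospho-Ser345 and half for the tag. A reproducible induced phospho band, however weak, resolves the disagreement. Call Ser345 phosphorylation undetectable only if that band is absent, recovery matches wild type and the controls behave.

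To test whether the site is needed, add S345A to both the mutant and wild-type plasmids, then compare survival across several UV doses alongside the originals and empty vector, checking that protein levels match. If the double mutant loses rescue, the site is still needed and your lysate blot is probably missing the phosphorylation. If both S345A constructs rescue, suspect overexpression. If only the double mutant does, you may have a real bypass, worth confirming with an integrated allele.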